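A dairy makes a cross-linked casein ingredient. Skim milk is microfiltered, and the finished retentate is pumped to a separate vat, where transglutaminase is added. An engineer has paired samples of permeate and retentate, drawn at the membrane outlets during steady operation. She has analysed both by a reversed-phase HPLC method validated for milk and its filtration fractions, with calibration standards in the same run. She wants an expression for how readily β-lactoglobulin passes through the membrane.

Convert the two peak areas to concentrations and divide permeate by retentate. This follows from the way a peak arises.

The detector adds up everything that absorbs at a given retention time. After blank correction, the area is A = kC/D + X, where k is the calibration slope, C is the original β-lactoglobulin concentration, D is the dilution factor, and X is the signal from anything eluting alongside it.

Once milk has reacted with transglutaminase, X can no longer be neglected, probably because cross-linked products run under the whey peaks. A can then rise while C falls, and an independent separation such as non-reducing SDS-PAGE is needed. These samples, however, were drawn at the membrane, upstream of the enzyme vat. They contain no products of that reaction, so the existing validation applies and X is negligible.

It follows that C = AD/k. Writing p for permeate and r for retentate, the shared slope cancels to give the transmission:

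T = Cp/Cr = (Ap × Dp)/(Ar × Dr).

The engineer can report T with its usual replicate uncertainty, and she needs no confirming gel.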